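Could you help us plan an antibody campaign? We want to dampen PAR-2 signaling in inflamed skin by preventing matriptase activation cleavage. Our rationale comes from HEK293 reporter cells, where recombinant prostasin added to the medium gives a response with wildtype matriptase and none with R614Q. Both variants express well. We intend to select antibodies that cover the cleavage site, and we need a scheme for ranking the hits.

Recheck the rationale before selecting antibodies. R614Q gives a false negative with soluble prostasin, yet signals roughly like wildtype when active, membrane-anchored prostasin is coexpressed. An antibody could therefore block cleavage completely and leave signaling intact.

First, rebuild the assay in 24-well format using 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, plus 50 ng of serum response element firefly reporter and 20 ng of Renilla. Add no prostasin protein. Feed at 18 and 48 hours, serum-starve overnight and measure firefly/Renilla.

Second, compare wildtype, R614Q and catalytically dead S805A, each with active prostasin, inactive S238A prostasin or vector. Normalize to matriptase-free wells with the same prostasin condition. Expect only wildtype and R614Q with active prostasin to respond.

Third, if that holds, rank antibodies by suppression of signaling in both responding conditions, and broaden selection to antibodies that inhibit the zymogen's activity. Treat cleavage blockade as a secondary measurement.

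This behavior is known mainly from overexpressing cells, so test your leading antibodies in keratinocytes before committing to them.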